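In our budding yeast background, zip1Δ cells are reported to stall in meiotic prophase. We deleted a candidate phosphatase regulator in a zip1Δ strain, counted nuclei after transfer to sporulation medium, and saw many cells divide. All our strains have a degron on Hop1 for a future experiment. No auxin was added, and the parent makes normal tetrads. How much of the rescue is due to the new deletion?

Let f(g, h) be the fraction dividing for genotype g at Hop1 level h. Set the native level to 1 and the tagged level to r. Without auxin or even TIR1, a degron can push r to around 0.1, though that value comes from one protein and many tags leave r near 1.

Comparing with the literature gives f(double, r) − f(zip1Δ, 1). Adding and subtracting f(zip1Δ, r) splits this into

[f(double, r) − f(zip1Δ, r)] + [f(zip1Δ, r) − f(zip1Δ, 1)].

The second bracket is suppression by the tag, and it can dominate. Normal tetrads show only that wild type tolerates r. The first bracket is the deletion's effect at level r. It equals the desired quantity, f(double, 1) − f(zip1Δ, 1), only if tagging shifts both mutants equally, which a uniform background cannot guarantee.

So measure r with a Hop1 antibody in stage-matched samples. Score wild type, both singles and the double, tagged and untagged, in independent cultures, and calculate each difference directly. Credit the deletion alone with whatever rescue survives untagging.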